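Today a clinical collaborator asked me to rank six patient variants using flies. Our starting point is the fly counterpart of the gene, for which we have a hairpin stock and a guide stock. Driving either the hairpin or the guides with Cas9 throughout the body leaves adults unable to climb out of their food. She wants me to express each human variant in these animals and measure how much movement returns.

The natural first move is to start expressing variants, since both reagents agree. But separate side effects can each immobilize flies, and then even harmless variants would fail to rescue and look damaging. I will first combine two independent, sequenced germline nulls and score movement at the same temperature. If they are immobile and the normal human gene rescues them, I have my assay. If they move normally, I will run each reagent in nulls and wild types. Persistent immobility indicates an artifact, while protected nulls suggest compensation. The ranking must wait.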